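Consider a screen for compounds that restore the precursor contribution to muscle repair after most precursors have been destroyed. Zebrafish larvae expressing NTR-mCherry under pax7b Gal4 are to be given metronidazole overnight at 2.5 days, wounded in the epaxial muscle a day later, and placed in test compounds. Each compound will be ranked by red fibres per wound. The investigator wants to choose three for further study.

A ranking is only as sound as the count beneath it. Practical experience shows that injury after this ablation gives fibres a rapid, passing red label. Its extent and duration are unknown, and because ablated larvae make few new red fibres, a small excess can reorder the candidates. Unablated and unwounded wells do not expose it.

Each larva therefore needs a record over time. Acquire 3D images of the same somites, at constant settings, before injury and at roughly two hours, one day and two days. Set aside fibres red at baseline. Score those that acquire lasting label after the first few hours, using larvae given vehicle instead of metronidazole to establish the timing. Log early, fading fibres separately. If a compound yields early label that persists, try ten-minute imaging for fusion before excluding it.

Subtract the mean score of ablated, wounded larvae without compound from each compound's mean. Publish rankings with and without exclusions, whose effect on accuracy is unknown, and advance the three compounds that add most new, lasting fibres at two days.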